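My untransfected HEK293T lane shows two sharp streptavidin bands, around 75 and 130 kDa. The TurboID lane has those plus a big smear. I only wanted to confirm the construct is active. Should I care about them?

No, those bands are normal, and your construct is active. They are the cell's own biotin-containing enzymes: pyruvate carboxylase at about 130 kDa, and the alpha subunits of propionyl-CoA and methylcrotonyl-CoA carboxylase running together near 75 kDa. A longer exposure may also show acetyl-CoA carboxylase at around 250 kDa.

The smear appearing only in the TurboID lane is exactly the result you wanted. The two bands are also a handy check that streptavidin detection worked in every lane.

If you go on to a pulldown, expect the carboxylases in every sample, including the controls. Wash the cells well in cold PBS before lysis, since leftover free biotin competes for the beads.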